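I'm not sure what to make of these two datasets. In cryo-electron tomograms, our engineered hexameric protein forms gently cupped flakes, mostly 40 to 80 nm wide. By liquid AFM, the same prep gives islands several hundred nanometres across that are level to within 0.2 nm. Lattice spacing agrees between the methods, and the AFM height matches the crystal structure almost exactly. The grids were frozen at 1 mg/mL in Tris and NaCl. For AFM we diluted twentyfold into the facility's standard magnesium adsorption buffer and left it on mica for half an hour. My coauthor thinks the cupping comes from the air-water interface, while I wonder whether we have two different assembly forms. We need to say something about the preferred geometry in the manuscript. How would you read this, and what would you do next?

My best bet is one flexible lattice that curves when free and lies flat on mica. Magnesium-assisted adhesion can overcome gentle curvature, and half an hour allows large islands to grow on the surface. Matching spacing and height give no reason to invoke two forms, but say little about preferred curvature.

Test your coauthor's idea first with the existing tomograms. Plot each flake's curvature and orientation against its distance from the nearest ice surface. Similar cupping in fully submerged, variously oriented flakes supports intrinsic curvature, while cups confined to the interfaces and consistently facing them suggest an artefact. If all touch a surface, refreeze with thicker ice or a little mild detergent.

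Buffer and concentration also differ, so freeze a sample in the magnesium buffer. For AFM, if you have a His-tagged version, leave the tag on and deposit 50 to 100 ng for about half an hour in MES or phosphate at pH 6.5 without magnesium. The partly charged tag may tether the sheet just above the mica and let it bend, though this is uncertain for your protein. A slightly taller layer would suggest tethering. Otherwise, deposit the cryo sample for a minute or two, rinse, and image gently with as little magnesium as will hold it. Level on bare mica only, since flattening across islands can erase curvature. Small domes or raised rims would link the two datasets.

For now, I'd write: "The protein forms cupped flakes in vitreous ice and planar islands on mica with the same lattice spacing, consistent with a flexible lattice flattened by adsorption." Call curvature preferred only if the submerged flakes show it.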